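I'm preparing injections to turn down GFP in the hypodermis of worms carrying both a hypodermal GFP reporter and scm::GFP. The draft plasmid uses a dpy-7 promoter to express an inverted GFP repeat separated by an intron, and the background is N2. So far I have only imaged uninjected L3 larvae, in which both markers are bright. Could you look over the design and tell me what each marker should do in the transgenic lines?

Hypodermal GFP can be strongly silenced by such a hairpin without visible loss in the seam, even though systemic RNAi is intact. So expect a dim hypodermis and bright scm::GFP, and stay in N2. Make sure your promoter is dpy-7syn1, as the native version has slight activity in dividing seam cells. Set each tissue's exposure on array-negative siblings, then score carriers without changing it. Treat this as a real test, since the evidence is thin and experience elsewhere is mixed. Should the seam fade, repeat in sid-1 mutants, where recovery points to transport.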